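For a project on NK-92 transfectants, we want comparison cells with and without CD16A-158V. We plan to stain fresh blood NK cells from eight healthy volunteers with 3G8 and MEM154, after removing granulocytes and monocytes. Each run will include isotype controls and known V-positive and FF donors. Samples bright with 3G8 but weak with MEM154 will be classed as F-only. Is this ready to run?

Other blood cells bearing CD16 would be the usual concern, but your depletion deals with that.

Classifying by weak signal does invite a question, since a test tuned to abundant targets can overlook scarce ones. For that to happen, the sample must offer much less target than the material on which the rule was established. This is probably why 158V NK-92 transfectants can be 3G8-positive yet weak with MEM154, and get mistaken for F.

The cells you are typing, however, are fresh primary NK cells, the very material for which the rule works, and your references match them. Go ahead. Confirm CD16 with 3G8, compare MEM154 with the known donors, and read strong staining as V-positive and weak staining as F-only.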